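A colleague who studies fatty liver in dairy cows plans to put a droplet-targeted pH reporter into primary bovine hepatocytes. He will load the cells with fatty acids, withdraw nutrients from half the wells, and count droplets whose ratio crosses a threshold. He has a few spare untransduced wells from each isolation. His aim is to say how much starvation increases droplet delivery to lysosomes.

I would put those spare wells to use first. When droplets are artificially tethered to LC3 in HepG2 cells, lysosomal acidity signals fall and triglyceride leaves by lysosomal exocytosis. My bet is that pH reporters miss some delivery there. For starved cow hepatocytes it is just a suspicion, enough to justify two cheap checks.

He should compare fed and starved wells after 30 minutes at 37 °C in 50 nM LysoSensor Green DND-189. He should also compare medium triglyceride, subtracting a cell-free blank for each medium. Hepatocytes secrete lipoproteins, so a rise would call for surface LAMP1 staining before he blames lysosomes.

If the dye dims or export rises, he should image the reporter live with tagged LAMP1 and a neutral lipid stain, and see how many fully enclosed droplets cross his threshold. With lots of misses, my first try would be to count enclosure and report export beside it.

If neither check raises a concern, he should skip the calibration, proceed, and report the acidified fraction.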